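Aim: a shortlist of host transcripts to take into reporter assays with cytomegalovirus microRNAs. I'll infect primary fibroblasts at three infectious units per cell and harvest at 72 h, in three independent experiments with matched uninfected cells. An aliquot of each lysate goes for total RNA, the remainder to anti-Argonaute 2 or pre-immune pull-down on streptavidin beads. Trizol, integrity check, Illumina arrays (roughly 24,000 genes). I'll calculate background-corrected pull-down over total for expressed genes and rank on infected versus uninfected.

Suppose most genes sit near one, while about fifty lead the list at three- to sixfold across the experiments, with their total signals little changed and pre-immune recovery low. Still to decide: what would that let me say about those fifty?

Pull-down over total estimates how much of a transcript is associated with Argonaute 2 relative to its abundance. Since the totals barely move for these fifty, the rise comes from the pull-down itself, and low pre-immune recovery argues against simple sticking to beads or antibody.

Could ranking thousands of genes on a ratio of ratios produce this list from noise alone? Each score combines four measurements. Allowing roughly 0.25 log2 units of error for each gives about 0.5 per experiment, or 0.3 for the mean of three. A threefold change is 1.6 log2 units, around five standard errors out, where I'd expect well under one chance hit even among 24,000 genes. That error is only an estimate, but most genes sitting near one and the same fifty leading across independent infections both point the same way. Restricting the analysis to expressed genes also limits unstable ratios near background.

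Probe artefacts are a poor explanation too. The same probe reads all four samples, so its efficiency largely cancels, and a probe cross-hybridising with abundant viral RNA should also rise in the infected totals, which these don't. An odd entry may be wrong and the exact order will wobble, but neither matters for a shortlist.

I can say that these fifty transcripts are reproducibly about three- to sixfold more associated with Argonaute 2 at 72 h of infection, with little change in abundance, as expected if they come under increased microRNA targeting. That makes them good candidates, and the reporter assays will establish which respond directly to viral microRNAs. I'll take them forward, starting with those carrying seed matches to cytomegalovirus microRNAs and comparing wild-type with seed-mutated sites.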